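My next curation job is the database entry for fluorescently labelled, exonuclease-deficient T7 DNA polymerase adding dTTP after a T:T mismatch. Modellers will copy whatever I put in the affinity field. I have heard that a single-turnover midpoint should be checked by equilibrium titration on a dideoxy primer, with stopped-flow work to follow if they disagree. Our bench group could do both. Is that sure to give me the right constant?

Yes, the comparison exposes the gap in this reaction. The rate midpoint is more than ten times the dideoxy primer's net Kd, the dissociation constant that includes conformational changes. That holds although the rates are cleanly hyperbolic and release is some thirty times faster than extension.

It does not guarantee the affinity with a normal primer. Tighter binding on the dideoxy version probably contributes about threefold, leaving a factor of four or five. A second, loosely bound nucleotide might be responsible, but so might differing assay conditions or wrongly assigned fluorescence phases. I won't enter a mechanism.

Here is what I need to do and request.

1. I enter the rate midpoint as Km. Calling it Kd would likely make normal-primer binding look severalfold too weak.

2. I request one dideoxy titration with the label, buffer, free Mg2+ and temperature used for the rates. Workable amounts are 100 nM enzyme, 2 µM thioredoxin, 150 nM DNA and 12.5 mM Mg2+.

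3. I check that it starts at or below one-fiftieth of Km and reaches a plateau after inner-filter correction.

4. I compare midpoints. Agreement within about twofold would justify the annotation "approximate net Kd", but I expect this reaction to fail that test.

5. For the normal primer, I request stopped-flow fluorescence at those same concentrations, with 0.05 to 3 mM Mg-dTTP. The group should first confirm that release outruns extension under their conditions, since slow release alone can pull Km away from Kd.

6. I ask them to fit the traces and product formation jointly, enlarging the model only when a simpler one fails. This approach is workable, and its Kd must be stored with the model it depends on.

The entry will have separate rows for Km and for each ground-state or net Kd, with the primer named in each. I'll leave the normal-primer affinity field empty until the joint fit arrives.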